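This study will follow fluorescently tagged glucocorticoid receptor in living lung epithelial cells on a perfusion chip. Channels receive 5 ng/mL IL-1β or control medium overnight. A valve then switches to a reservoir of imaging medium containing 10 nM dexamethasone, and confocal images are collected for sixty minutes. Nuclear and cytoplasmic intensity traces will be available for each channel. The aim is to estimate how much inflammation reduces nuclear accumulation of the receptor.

The usual analysis compares pretreated with control channels, but here the valve flushes out the cytokine just as steroid arrives. Inhibition that takes hours to develop can be undetectable within an hour of removal, so that comparison could wrongly suggest that IL-1β does nothing.

We will therefore add a reservoir containing steroid plus IL-1β. The four arms will be steroid only (S), pretreatment only (P), co-treatment only (C) and cytokine in both phases (B). All will undergo the same valve switch, as will vehicle and cytokine-only controls.

Within each independent run, nuclear intensity at sixty minutes will be expressed as a percentage of S. The primary contrast is B − S. We provisionally expect B near 70, with P and C near 100. The interaction, (B − P) − (C − S), will be reported with a confidence interval across runs. Negative values indicate more than additive inhibition.

Cytoplasmic and total fluorescence will be reported separately. Because tagged receptor under flow may behave differently, a null P will be interpreted only if B shows inhibition.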